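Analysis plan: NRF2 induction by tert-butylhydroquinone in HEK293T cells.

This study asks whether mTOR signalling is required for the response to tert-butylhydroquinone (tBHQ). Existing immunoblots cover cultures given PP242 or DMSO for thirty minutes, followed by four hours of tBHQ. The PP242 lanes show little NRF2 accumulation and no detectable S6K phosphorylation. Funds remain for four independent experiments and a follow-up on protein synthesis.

The primary test will be whether Torin1 reproduces the block when titrated, from 250 nM, to the same phospho-S6K and phospho-4E-BP1 suppression as PP242. In this line, PP242 can abolish induction that Torin1, rapamycin and starvation preserve. Neither phospho-S6K loss nor NRF2's brief half-life therefore establishes a requirement for mTORC1. Support for this discrepancy is sparse and findings differ among laboratories, so we will verify it with tBHQ.

Each experiment will cross DMSO, PP242, Torin1, 100 nM rapamycin and serum and amino acid deprivation with the presence or absence of tBHQ, at constant oxygen. Induction is defined as loading-normalized NRF2 with tBHQ minus that without. Treatment-by-tBHQ interactions will test each induction against DMSO.

A block confined to PP242 will be reported as probably off-target. A block shared with Torin1 will prompt genetic confirmation. Rapamycin cannot settle the question because it spares much 4E-BP1 phosphorylation.

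The follow-up will come afterwards, using 2 μM MLN4924 for four hours with and without PP242. Preserved accumulation would argue against reduced synthesis.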